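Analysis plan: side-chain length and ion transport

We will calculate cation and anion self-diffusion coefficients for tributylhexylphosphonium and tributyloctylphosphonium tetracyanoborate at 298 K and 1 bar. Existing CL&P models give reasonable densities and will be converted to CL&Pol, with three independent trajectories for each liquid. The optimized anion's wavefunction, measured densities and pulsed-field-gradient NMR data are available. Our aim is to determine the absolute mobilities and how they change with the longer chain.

We will assign the anion atomic dipole moment corrected Hirshfeld (ADCH) charges and scale only cation–anion Lennard-Jones well depths. Charges will be computed in Multiwfn, averaged over equivalent atoms, held to a total of −1 and entered before Drude generation. Conventional CHELPG charges risk anion aggregation and a roughly four- to sevenfold underestimate of diffusion once polarization is included, however reasonable the CL&P results. Scaling like-ion interactions would instead inflate diffusion about ten- to twentyfold. Because supporting evidence is narrow, production will require acceptable anion–anion distributions and agreement with measured density and diffusion.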